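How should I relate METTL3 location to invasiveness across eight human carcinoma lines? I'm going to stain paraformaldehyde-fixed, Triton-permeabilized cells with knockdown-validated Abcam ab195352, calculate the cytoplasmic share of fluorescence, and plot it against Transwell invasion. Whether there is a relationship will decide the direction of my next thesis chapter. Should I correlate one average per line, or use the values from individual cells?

**Top answer:** The usual route is to trust the validated antibody and correlate the line averages, but here those averages would leave out the very pool you care about. In cultured cells prepared like yours, ab195352 stains nuclear METTL3 and yields little or no signal from cytoplasmic METTL3. Your ranking could mostly reflect background and cell shape, and you might abandon a real relationship or pursue a false one.

Passing knockdown validation only establishes that the visible staining belongs to METTL3. This antibody even picks up both pools on westerns, which makes its images easy to believe.

Get the location data right first:

1. Switch to Proteintech 15073-1-AP at 1:100 for all eight lines. It gives comparable nuclear staining and detects the cytoplasmic protein as well. Don't assume that more concentrated ab195352 or another detergent would do the same.
2. Stain a METTL3 knockdown beside the control for each line. Treat cytoplasmic fluorescence as genuine only where depletion lowers it.
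3. Segment nuclei and whole cells, and subtract background. For each cell, calculate the cytoplasmic share as (whole-cell signal − nuclear signal)/whole-cell signal, using integrated intensities.
4. Blot nuclear and cytoplasmic fractions from every line, with markers for fraction purity. If a line has blank cytoplasm in images but a distinct band in a clean cytoplasmic extract, the stain has missed that pool, and you mustn't enter a zero.
5. In lines that transfect well, check the pattern by expressing Myc-tagged METTL3 and staining with anti-Myc.
6. Average within each biological replicate, then within each line, and calculate a Spearman correlation against invasion. You have eight points, however many cells you image, because invasion is measured per line.

If you can't obtain another antibody, take the cytoplasmic shares from ab195352 fraction blots loaded with equal cell equivalents. Otherwise, order 15073-1-AP and base the chapter decision on its blot-confirmed measurements.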